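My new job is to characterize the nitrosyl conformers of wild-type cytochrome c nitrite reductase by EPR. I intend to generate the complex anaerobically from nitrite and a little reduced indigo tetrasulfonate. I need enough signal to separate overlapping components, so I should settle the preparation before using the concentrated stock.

This is wild type, which forms six-coordinate nitrosyl within a minute with weak reductant. The NO donor DEANO plus another hour doubles or triples the signal of a slow active-site variant, but I cannot assume that carries over. I will prepare two anaerobic cuvettes with 10 µM enzyme, 2 mM nitrite and 20 µM reduced dye, add 300 µM DEANO or solvent at 30 minutes, and follow background-corrected absorbance near 423 nm for an hour. If donor clearly helps, I will use it and freeze at the plateau. Otherwise, I will skip it and adjust time or dye.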